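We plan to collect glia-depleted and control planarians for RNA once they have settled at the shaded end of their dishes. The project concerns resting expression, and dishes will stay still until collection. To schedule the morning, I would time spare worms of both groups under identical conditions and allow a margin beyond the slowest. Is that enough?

Best answer: This resembles a risky design, in which performance is measured only at ease and shortcomings under load escape notice. Indeed, worms short of glia can head for shade almost normally when rested, yet arrive late or not at all after 20 minutes of illuminated shaking.

That misleads only if you extend the resting result to harder conditions, or conclude that glia don't matter. You are using undisturbed worms to predict how long other undisturbed worms will take. Your knockdowns may well have the hidden defect, but it cannot change that timetable. Time both groups at rest, add your margin, and give every dish the same wait before collection.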